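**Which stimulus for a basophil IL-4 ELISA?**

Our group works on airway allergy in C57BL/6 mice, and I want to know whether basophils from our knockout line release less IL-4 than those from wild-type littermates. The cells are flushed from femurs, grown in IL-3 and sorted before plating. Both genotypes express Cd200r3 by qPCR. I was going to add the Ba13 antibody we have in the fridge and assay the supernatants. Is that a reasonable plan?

**Best answer**

Your basophils are grown from bone marrow, and that makes Ba13 a reasonable choice. This anti-CD200R3 antibody is an established activator of such cells.

The preparation to worry about is unsorted, enzyme-digested mouse lung. There, Ba13 at 1 µg/mL can leave IL-4, oncostatin M and leukemia inhibitory factor (LIF) at background even though the basophils express the transcript. For that material, you would use the anti-FcεRIα antibody MAR-1 at 1 µg/mL and collect at 3 hours, while background is low and LIF is still elevated. Results differ among labs, so anyone using lung should compare the antibodies directly. Your cells have neither resided in lung nor been through a tissue digest, so go ahead as planned.

1. Wash and rest the sorted cells, then check their viability and purity. Avoid sorting with activating antibodies where you can.
2. Stain a spare aliquot for surface CD200R3, since a difference in receptor levels would affect your interpretation.
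3. Plate equal numbers of live basophils from each mouse in replicate wells. Keep any IL-3 the same throughout, because it influences IL-4 production.
4. Add Ba13 at the concentration recommended for activation, with a short titration on the first run. Give each genotype its own unstimulated and isotype wells.
5. Incubate at 37°C for your usual interval. If you have none, sample separate wells after a few hours and overnight.
6. Spin the plate, collect the supernatants and run the ELISA with both genotypes on the same plate.
7. Subtract each culture's isotype value from its stimulated value, and compare genotypes with each donor mouse as one biological replicate.

Wild-type IL-4 clearly above isotype confirms that the stimulus works in your hands. Nothing you describe calls for replacing it.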